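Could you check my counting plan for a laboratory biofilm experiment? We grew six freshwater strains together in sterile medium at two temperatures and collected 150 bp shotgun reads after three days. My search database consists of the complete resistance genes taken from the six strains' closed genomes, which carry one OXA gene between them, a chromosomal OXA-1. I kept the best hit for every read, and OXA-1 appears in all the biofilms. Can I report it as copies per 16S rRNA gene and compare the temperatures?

A quick comparison of raw counts would mistake differences in sequencing depth for differences in abundance. Your gene name is sound, however, and best-hit counting is appropriate.

Best hits mislead when a database offers several names for the same stretch of sequence. CARD v3.1.4, for instance, lists shortened copies of OXA-4 as OXA-33 and OXA-140. In an unknown community, those labels need tracing to their full-length allele and confirming by assembly, and calling them OXA-1 would be a poor guess. You searched complete genes from the closed genomes of the very strains you grew, and only one is an OXA gene. No partial entry can draw its reads away, and the allele is already established.

Go ahead as follows.

1. Trim adapters and low-quality ends with the same settings for all libraries.
2. Apply one set of identity and alignment length thresholds throughout, and keep each read's best hit. Count each read once.
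3. Count 16S rRNA gene reads in the same trimmed libraries, treating read pairs just as you did for OXA-1.
4. Calculate copies per 16S gene as (OXA-1 reads / OXA-1 length) / (16S reads / 16S length), taking the lengths from your genomes. The length correction matters because the 16S gene is nearly twice as long and collects more reads per copy.
5. Compute one value for each independently grown biofilm. Compare the temperatures using those biofilms as replicates, and give the difference with a confidence interval.
6. Report the gene as OXA-1, citing the closed genome as the evidence.

When you interpret the ratio, remember that strains can differ in 16S copy number, so it is not the fraction of cells carrying the gene. You have no labels to merge, and you do not need a new assembly to name it.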